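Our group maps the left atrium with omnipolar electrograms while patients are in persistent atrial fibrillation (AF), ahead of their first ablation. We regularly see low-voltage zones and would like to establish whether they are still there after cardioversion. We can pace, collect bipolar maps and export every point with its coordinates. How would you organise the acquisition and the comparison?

Plan on two reference maps, one slow and one fast. Sinus rhythm or slow pacing lets rate-sensitive tissue recover its voltage, so a zone can vanish without being an artefact. Expect around nine in ten zones that vanish at a slow rate to show up again at a fast one.

1. Between cardioversion and ablation, collect a complete bipolar map at a paced interval of 600 ms, followed by another at 250 ms. The fast map goes last because it can reinduce AF. Use one catheter, one set of settings and one pacing site, such as the proximal coronary sinus.

2. Keep only beats with 1:1 atrial capture, and pause if blood pressure drops. If a patient cannot sustain 250 ms, note the fastest tolerated interval and analyse that case separately.

3. Sample all three maps at similar density, and pair points within 3 mm along the surface.

4. Apply the same cutoffs everywhere, with low voltage below 0.5 mV and very low voltage below 0.2 mV.

5. Sort the AF zones. Fixed zones remain low at 600 ms. Functional zones are normal at 600 ms but low at 250 ms. Unconfirmed zones are normal at both. If the fast map is missing, a zone that normalised is indeterminate.

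6. Report each class, then divide fixed plus functional by all AF zones assessed at both rates.

7. The evidence base is small, so verify that your AF voltages agree better with the fast map than the slow one. Vary the overlap needed for a match, try a second pacing site to test direction dependence, and look for disproportionate conduction slowing at functional sites.

These expectations may not hold for paroxysmal AF, previously ablated atria or bipolar maps made in AF. Reproducing a zone neither proves fibrosis nor shows that ablating it helps.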